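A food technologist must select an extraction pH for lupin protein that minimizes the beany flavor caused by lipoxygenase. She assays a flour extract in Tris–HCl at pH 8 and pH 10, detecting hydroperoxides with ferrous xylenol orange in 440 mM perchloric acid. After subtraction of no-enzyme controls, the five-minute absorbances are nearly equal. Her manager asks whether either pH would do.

**Do equal absorbances justify saying yes?**

They do not. Even with excess acid, the pH 10 buffer can yield about twice the color per unit of hydroperoxide, so that reaction may contain only half as much.

**What should she measure next?**

She should run a blank and hydroperoxide standards at each pH, matching the reactions' buffer batch and strength, and fit two separate linear slopes.

**How does she reach a recommendation?**

She divides each control-corrected absorbance by its own slope, then by reaction time, and favors the pH with the lower rate.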